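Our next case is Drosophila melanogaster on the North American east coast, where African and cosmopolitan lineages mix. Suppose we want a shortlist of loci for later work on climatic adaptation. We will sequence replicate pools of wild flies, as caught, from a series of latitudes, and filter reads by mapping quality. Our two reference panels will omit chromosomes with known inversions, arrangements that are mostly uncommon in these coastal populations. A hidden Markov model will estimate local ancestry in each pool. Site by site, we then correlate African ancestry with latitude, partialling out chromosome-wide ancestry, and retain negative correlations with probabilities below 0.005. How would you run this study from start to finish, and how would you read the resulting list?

The obvious reading is that our list marks places where African ancestry declines northwards more consistently than the rest of the chromosome predicts, making them candidates for climatic adaptation. To get there, we collect similarly sized pools in the same season, sequence to comparable depth, filter reads, estimate local ancestry and calculate the partial correlations, treating localities as the independent units. We then merge neighbouring sites that pass our threshold into intervals, rank them by effect size and agreement between replicates, and annotate their genes.

Could inversions undo this reading? They remain in our wild pools, and by suppressing recombination they can carry long blocks of one ancestry. To dominate the list, however, they would have to be common and change substantially in frequency along the coast. An arrangement on 5% of chromosomes can shift ancestry by at most about five percentage points, and usually much less. Most are uncommon here, and partialling out chromosome-wide ancestry absorbs part of any such broad shift. An exception that is commoner in the south, such as In(3R)Payne, would affect a known region, whose hits we would read together as we would any linked block.

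The straightforward reading therefore holds. A threshold of 0.005 will admit some chance hits, as is acceptable in a screen, and we take the ranked intervals forward as our shortlist for work on climatic adaptation.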